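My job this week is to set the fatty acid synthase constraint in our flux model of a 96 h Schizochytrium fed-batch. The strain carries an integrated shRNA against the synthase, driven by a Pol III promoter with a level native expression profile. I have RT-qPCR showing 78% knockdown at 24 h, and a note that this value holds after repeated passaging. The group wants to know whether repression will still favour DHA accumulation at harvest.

Above all, I must lower that 78% before applying it to harvest. In Schizochytrium, shRNA knockdown fades within a run even when the promoter's native transcript stays level. The passaging note offers no protection, because it compares cultures of equal age. Nor can I rely on slow growth or long-lived silencing complexes.

1. I will check the genotype for a native or introduced RNA-dependent RNA polymerase (RdRP). This host normally lacks that amplifier of silencing, which is a plausible but unproven reason for the decline. Without one, I plan for fading.

2. I will ask for target mRNA at 24, 60 and 96 h from three independent transformants and the parent. Knockdown is K(t) = 1 − R_shRNA(t)/R_parent(t), with R the normalised transcript abundance.

3. Until then, my central estimate is K(96) ≈ 0.78 − 0.20 = 0.58. An added RdRP restores about 20% at 96 h, and I am assuming that the loss matches that gain in percentage points. If the gain is relative, I get 0.78/1.2 = 0.65. Either way, considerably more synthase transcript remains than the early sample suggests.

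4. I will label 58–65% as an estimate, since the discount is inferred from a rescue and has not been fitted to a decay curve. Some constructs lose little, so I will test a subjective range of 5–35 points lost, meaning 73% down to 43% knockdown. In each simulation, synthase capacity will recover over time. If the DHA conclusion changes across that range, we need a late measurement before deciding.

5. If we need lasting repression, I will propose comparing this construct with and without fission yeast RdRP throughout a run. To tune depth, we can cross several promoter strengths with several target positions, expecting promoters to give the wider spread, and rank the constructs during oil production.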